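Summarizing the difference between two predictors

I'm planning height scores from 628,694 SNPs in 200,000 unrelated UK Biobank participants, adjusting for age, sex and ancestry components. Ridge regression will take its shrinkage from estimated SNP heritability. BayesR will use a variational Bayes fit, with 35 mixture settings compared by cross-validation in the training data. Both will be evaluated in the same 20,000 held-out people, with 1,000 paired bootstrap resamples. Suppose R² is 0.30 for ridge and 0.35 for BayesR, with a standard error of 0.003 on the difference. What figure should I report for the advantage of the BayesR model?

The straightforward figure is an absolute gain of 0.05 in R². The paired standard error gives a 95% interval of 0.05 ± 1.96 × 0.003, and the relative gain is 0.05/0.30, or about 17%.

Could the variational fit and finite grid distort that comparison? They might cost BayesR a little accuracy relative to full Monte Carlo sampling, but that would narrow its lead, so it cannot explain the advantage. Any loss is also likely to be small. Variational methods mainly understate posterior uncertainty, whereas prediction uses posterior means and is fairly insensitive to which of several correlated SNPs receives an effect. Accuracy usually changes little near the best mixture setting, so 35 settings is a reasonable search. Tuning stayed within the training data, leaving the held-out comparison fair.

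Report that BayesR, fitted by variational Bayes, improved held-out R² from 0.30 to 0.35, a gain of 0.050 (95% CI 0.044 to 0.056), or about 17% relative to ridge.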